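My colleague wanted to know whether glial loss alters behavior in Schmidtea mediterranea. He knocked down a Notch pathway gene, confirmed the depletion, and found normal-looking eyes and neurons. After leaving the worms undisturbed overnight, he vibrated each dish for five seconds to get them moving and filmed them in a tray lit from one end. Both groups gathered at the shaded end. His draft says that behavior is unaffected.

The draft's claim reaches beyond the experiment. Worms lacking glia can navigate well after a night's rest and still struggle after prolonged activity. Five seconds of vibration gets them moving but cannot be counted as a sustained load.

I would repeat the work with a five-minute run on either side of a 20-minute challenge. For the challenge, place both groups in matched dishes of planarian water, rotating at 50 to 100 rpm with an LED lamp 25 to 30 centimeters overhead. Verify beforehand that the water does not warm and that spare controls still navigate normally. Begin the second run promptly, skipping dark acclimation.

Start the worms centrally and log every animal's position each minute, including those that never find the shade. With the dark end scored highest, estimate (knockdown after − knockdown before) − (control after − control before), accounting for batch and repeated measures. A negative estimate points to a weakness brought out by stimulation.

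Support for this approach is narrow, so he should replicate any effect. Because Notch pathway genes are expressed elsewhere too, he should stop short of attributing it solely to glia.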